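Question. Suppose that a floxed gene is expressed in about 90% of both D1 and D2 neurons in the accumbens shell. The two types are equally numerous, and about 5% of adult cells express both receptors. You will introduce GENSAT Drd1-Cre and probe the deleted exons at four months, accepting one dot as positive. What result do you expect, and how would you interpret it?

Model answer. The tempting prediction, about 45% positive, treats a marker as exclusive on the strength of a survey at one age. Outside the conditions surveyed, an identifier may select other things too. Thus the Legiolert water test can count unrelated plumbing bacteria as Legionella pneumophila, because they also turn its wells brown or cloudy.

Here the unintended population would be D2 neurons. Recombination is permanent, so low adult overlap sets no limit on deletion, and 45% may greatly overestimate what remains.

This driver can remove the mRNA from most shell D2 neurons, leaving roughly a quarter of all neurons positive. That is known for one gene, and a developmental origin is unproven, so selective loss remains possible. To distinguish the outcomes, co-label Drd1 and Drd2 in conditional, Cre-negative and germline-null tissue processed together. About a fifth of null cells can score positive, so much of the remainder may be background. Calculate (conditional − null)/(Cre-negative − null) for each type. Selectivity predicts nearly zero for D1 and nearly 100% for D2.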